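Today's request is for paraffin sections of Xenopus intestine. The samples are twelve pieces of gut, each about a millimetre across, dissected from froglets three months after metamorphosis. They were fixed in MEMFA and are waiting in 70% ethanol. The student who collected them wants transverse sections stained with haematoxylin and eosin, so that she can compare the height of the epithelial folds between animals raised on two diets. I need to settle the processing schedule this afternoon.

Small Xenopus specimens in MEMFA make me wonder whether I need an overnight xylene step. That advice applies to blastulae and gastrulae, whose cells are crammed with yolk. They are reported to section better after 12–16 hours of clearing, possibly because alcohol leaves dense yolk slowly and would otherwise keep the wax out.

These pieces came from froglets three months past metamorphosis, however. Their embryonic yolk was used up back in early tadpole life, so the reason for extending the step is missing. No benefit has been shown for older, yolk-poor tissue, and the ordinary concern about hardening in xylene still holds.

I will therefore use our routine schedule for small biopsies. That means graded ethanols through to absolute, two changes of xylene of about 15–20 minutes each until the pieces look translucent, and our normal paraffin changes. I will stand each piece on end in the mould, since oblique cuts would distort fold height. Then I will check the first ribbon, cut the remaining blocks and stain as usual.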